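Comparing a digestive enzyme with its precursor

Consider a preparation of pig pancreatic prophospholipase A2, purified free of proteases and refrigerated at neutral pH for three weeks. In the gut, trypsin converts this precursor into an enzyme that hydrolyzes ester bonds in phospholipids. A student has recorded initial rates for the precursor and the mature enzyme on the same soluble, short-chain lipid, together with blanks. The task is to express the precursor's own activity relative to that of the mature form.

The usual approach is to compare rates directly, which misleads when a stored precursor is activated by its own mature form. Urokinase appears to do this even as the plasmin-resistant K158E variant, so it is kept in benzamidine and separated from the inhibitor just before assay. Here, however, the mature enzyme cuts lipids and cannot make the activating peptide cleavage. The ordinary comparison is therefore sound. Subtract the blank from each rate, divide by the respective protein concentration, and take the ratio of precursor to mature enzyme. Report an upper limit if the precursor matches the blank.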